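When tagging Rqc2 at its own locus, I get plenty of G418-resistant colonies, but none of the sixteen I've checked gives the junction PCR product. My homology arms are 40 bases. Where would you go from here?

First check whether your strain already carries an MX cassette, such as natMX or hphMX. Its shared TEF promoter and terminator easily outcompete 40-base arms. If your colonies have lost the old resistance, the markers swapped, so use one with unrelated flanks.

Otherwise, test the PCR on extracted DNA with primers spanning the RQC2 stop codon, including the parent. A wild-type band in the transformants means off-target integration, while no band in the parent means the PCR needs fixing.

Forty bases usually works, but after confirming that the arms flank the stop codon, I would extend them to 60, or to 300 or more by fusion PCR. Restreak on 200 µg/mL G418 before screening to remove background. If that fails, cut near the stop codon with Cas9.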